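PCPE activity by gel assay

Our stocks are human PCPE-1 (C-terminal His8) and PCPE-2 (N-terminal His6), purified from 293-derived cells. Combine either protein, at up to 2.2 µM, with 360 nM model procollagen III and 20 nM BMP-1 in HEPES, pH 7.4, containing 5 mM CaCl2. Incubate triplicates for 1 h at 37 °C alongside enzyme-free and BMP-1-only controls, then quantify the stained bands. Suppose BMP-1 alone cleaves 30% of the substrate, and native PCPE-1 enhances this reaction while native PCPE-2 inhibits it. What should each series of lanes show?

A substrate molecule entering this mixture meets neutral pH, ample calcium and body temperature, conditions under which its disulphide-linked C-propeptide and the calcium-binding CUB domains of the PCPEs should stay folded for the hour. At the highest dose, PCPE outnumbers substrate about sixfold and BMP-1 about 110-fold, so there is enough to occupy either partner. Each BMP-1 molecule working alone processes only about five substrate molecules, giving 108 nM product.

The two PCPEs carry tags at opposite ends, which could in principle create a difference in activity. However, PCPE-1 grips the C-propeptide through its CUB domains, while its tag follows the separate NTR domain, which is dispensable for basic enhancement. The PCPE-2 tag lies nearer the first CUB domain, but it is a short, flexible extension, largely uncharged at pH 7.4. It might shift potency modestly, but abolishing or reversing the effect would require disruption of a fold or binding surface, and nothing here suggests that.

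As the hour passes, BMP-1 in the enhanced reactions begins to run short of substrate. Starting from 30% cleavage, the visible increase cannot exceed about 3.3-fold, so the upper doses may look alike and understate the rate enhancement. The direction of the effect remains clear.

The enzyme-free lanes should therefore show intact substrate, and the BMP-1-only lanes about 70% intact substrate with 30% converted to C-propeptide and the remaining N-terminal fragment. With increasing PCPE-1, the substrate band should fade and the products strengthen, levelling off possibly near complete cleavage. With increasing PCPE-2, cleavage should fall below 30%, and the pattern should move towards that of the enzyme-free control. Both series will also show a growing band of added PCPE at roughly 50–55 kDa, which is excluded from the quantification.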